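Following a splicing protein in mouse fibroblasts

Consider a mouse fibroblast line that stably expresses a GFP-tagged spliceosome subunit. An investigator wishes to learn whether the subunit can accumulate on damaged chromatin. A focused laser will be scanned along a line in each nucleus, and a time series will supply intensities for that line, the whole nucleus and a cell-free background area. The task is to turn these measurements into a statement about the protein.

Untreated cells suffice when the response is clear, but they cannot settle a negative. In human U2OS cells, stably expressed SNRPA1-GFP forms little or no stripe, although it accumulates when transcription or splicing is inhibited or when it is expressed transiently. Whether mouse fibroblasts conceal recruitment in this way is not established, so a flat trace should be followed up as described here.

The essential step is a side-by-side comparison. Give one dish vehicle, a second 50 μM DRB to inhibit transcription, and a third 100 nM spliceostatin A to inhibit splicing. Allow at least an hour, but stay near that time. Extended DRB exposure lowers RAD51, and two days of spliceostatin A induces the damage marker γH2AX. Treat cells expressing GFP alone in the same way.

Next, record the initial brightness of every nucleus, irradiate all dishes with identical settings, and begin imaging at once. Subtract the background and calculate:

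R(t) = [track(t)/track(before)] / [nucleus(t)/nucleus(before)]

The denominator corrects for changes across the nucleus, such as fading during imaging. Values above one indicate recruitment and values below one indicate exclusion, provided the departure is larger than the fluctuations in undamaged regions. Each subunit needs its own test. SF3A3 belongs to the same U2 particle as SNRPA1, yet its GFP fusion leaves laser tracks, and does so more strongly with the inhibitors.

If all three conditions remain flat, stain for γH2AX to verify that the laser caused damage. Then express the fusion transiently, aiming for roughly two to four times the stable level, and repeat the measurement.

Finally, match the conclusion to the conditions. A stripe obtained with drugs or extra expression does not prove that the endogenous protein ordinarily accumulates, so describe it as inhibitor-dependent or as seen on transient expression. When damage is confirmed and every condition is flat, report no detectable recruitment.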